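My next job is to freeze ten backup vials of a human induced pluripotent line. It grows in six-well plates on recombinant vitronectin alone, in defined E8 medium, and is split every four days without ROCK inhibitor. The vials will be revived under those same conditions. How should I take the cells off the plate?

I would normally keep them in clumps, but handling rules depend on the environment, and an unusual one can reverse them. Cells adapted to human mesenchymal feeders without bFGF give more colonies when frozen as Accutase single cells than as collagenase clumps, and bFGF hampers their recovery.

That exception belongs to life on those feeders. My plates contain no feeders and no conditioned medium, so whatever support they provide is absent. On vitronectin in E8, isolated cells mostly die without ROCK inhibitor.

I'll harvest as usual, with 0.5 mM EDTA for about five minutes, rinse off small aggregates, and freeze slowly in 10% DMSO. They will go back onto vitronectin in complete E8, bFGF included.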